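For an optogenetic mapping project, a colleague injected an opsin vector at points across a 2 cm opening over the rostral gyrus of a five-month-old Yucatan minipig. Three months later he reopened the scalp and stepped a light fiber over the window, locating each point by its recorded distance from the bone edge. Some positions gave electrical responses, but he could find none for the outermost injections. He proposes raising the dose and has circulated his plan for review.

Look beneath the lateral rim before changing the dose. A growing pig's skull remodels over these months and can cover lateral cortex, blocking a stimulation beam just as it blocks a microscope. Distances from the bone edge also become unreliable. He should relocate the injections from vessel photographs, extend the opening laterally, and stimulate again. Future injections belong in the medial half, spaced from front to back and clear of the sagittal sinus and its veins. Because the shift is known only qualitatively, he should measure site-to-rim distances at both operations.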